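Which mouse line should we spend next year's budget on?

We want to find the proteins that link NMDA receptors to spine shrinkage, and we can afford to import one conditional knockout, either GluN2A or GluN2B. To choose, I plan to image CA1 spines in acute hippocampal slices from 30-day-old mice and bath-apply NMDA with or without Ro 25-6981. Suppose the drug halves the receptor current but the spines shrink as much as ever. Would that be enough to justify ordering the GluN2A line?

Best answer: No, that would buy you the wrong mouse. In juvenile mouse slices like yours, NMDA-induced shrinkage requires GluN2B, yet it carries on in Ro 25-6981, even at the 30 µM that halves synaptic NMDA receptor current. Base the purchase on a pilot with conantokin-G, a competitive antagonist at the GluN2B glutamate site.

Your current recording gives false reassurance. The spines shrink when agonist binds GluN2B and the subunit signals through its cytoplasmic tail. Ions do not have to pass through the channel, so a smaller current is no evidence that you have cut off that signal.

Run the pilot this way:

1. Assign slices to 2 µM conantokin-G or vehicle, keeping to mice about 25–35 days old.
2. Start the treatment 40 minutes before recording and maintain it to the end, including in the NMDA solution and the wash.
3. Collect baseline images of the CA1 spines.
4. Apply 20 µM NMDA for 3 minutes.
5. Follow those same spines for an hour.
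6. Calculate percentage loss as 100 × (1 − final volume ÷ baseline volume), and compare the groups.

Expect vehicle-treated spines to lose around 15% of their volume and those in conantokin-G only a few percent. That is about as much protection as deleting GluN2B gives.

A year of looking for binding partners needs a firm subunit assignment, and the selectivity of conantokin-G is not fully characterized. Make genetic confirmation your first use of the new line. Delete GluN2B in scattered CA1 neurons, since removing it from the whole animal is lethal, and repeat the imaging in those cells.

Hold the order until the conantokin-G pilot is done, and if most of the shrinkage disappears as expected, import the conditional GluN2B line.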